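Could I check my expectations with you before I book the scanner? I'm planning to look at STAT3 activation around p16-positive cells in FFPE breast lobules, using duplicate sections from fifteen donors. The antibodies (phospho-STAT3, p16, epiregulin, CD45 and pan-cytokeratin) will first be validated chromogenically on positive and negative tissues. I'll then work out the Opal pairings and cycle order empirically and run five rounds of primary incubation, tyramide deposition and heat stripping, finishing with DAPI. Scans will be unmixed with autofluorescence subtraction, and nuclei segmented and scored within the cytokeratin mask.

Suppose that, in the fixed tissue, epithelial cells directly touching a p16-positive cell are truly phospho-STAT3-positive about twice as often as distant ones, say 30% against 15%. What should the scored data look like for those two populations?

The thing I'd think about first is whether five rounds of staining and stripping could create or erase a neighbour effect. Repeated heating can weaken a phospho-epitope, but you're working out the cycle order empirically, and deposited tyramide is covalently bound, so it survives later rounds. Touching and distant cells also sit on the same slide and go through identical treatment. A modest loss of sensitivity would lower both percentages and leave the ratio much the same.

Could signal from the p16-positive cell leak into its neighbours' scores? It would have to appear in the phospho-STAT3 channel and inside the adjacent nucleus. Tyramide deposits very locally, you're unmixing the spectra, and you're scoring nuclei, so I'd expect only occasional errors where nuclei overlap. The cytokeratin mask keeps most leukocytes and stromal cells out of both populations. A few apparently distant cells will touch a p16-positive cell outside the section plane, but with p16-positive cells usually sparse, that hardly moves the large distant pool.

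Individual donors will scatter, particularly those with few p16-positive cells, so compare the two populations within each donor, combining the duplicate sections, and treat fifteen as your sample size.

I'd book the scanner. You should see roughly 30% phospho-STAT3-positive nuclei among touching epithelial cells and roughly 15% among distant ones, an enrichment of about twofold, with most donors pointing the same way.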